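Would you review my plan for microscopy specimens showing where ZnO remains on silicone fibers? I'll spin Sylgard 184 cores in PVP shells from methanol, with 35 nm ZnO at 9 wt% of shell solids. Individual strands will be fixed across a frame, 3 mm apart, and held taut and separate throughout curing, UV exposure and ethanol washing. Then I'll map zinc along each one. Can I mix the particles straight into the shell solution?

Rejecting your recipe on sight would confuse a problem of mats with the behavior of single strands. When these ingredients are spun into a mat, 5–16 wt% ZnO in the shell leaves it nearly airtight after curing, UV and washing. That is why breathable membranes get their particles after the shell is gone.

Your strands stay 3 mm apart at every stage. They have no neighbors to join and no fine pores between them to lose, so they cannot become a sealed film.

Disperse the ZnO in the PVP solution, spin, and mount the strands as planned. Cure for 24 hours at 100 °C, apply your UV exposure, and rinse three times with ethanol. Expect much of the ZnO to leave with the shell, and take your maps after the final rinse so that they show what really remains. Examine several positions on several strands, with a particle-free strand for background.

Go ahead and mix the particles into the shell at 9 wt%.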